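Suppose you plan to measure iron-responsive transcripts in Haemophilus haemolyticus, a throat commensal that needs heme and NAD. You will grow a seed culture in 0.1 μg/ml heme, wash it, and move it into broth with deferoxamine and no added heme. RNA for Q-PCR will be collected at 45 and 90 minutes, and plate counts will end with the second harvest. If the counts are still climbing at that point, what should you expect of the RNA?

**1. Do climbing counts mean that the RNA will be usable?**

No. Counts measure recovery on agar, and a peak can hide stalled or dying cells. In some strains of the related H. influenzae, a low-heme seed followed by iron and heme starvation leaves RNA yields too erratic for Q-PCR by the time counts peak. Growth looks normal for about 90 minutes, and the subsequent drop can be as little as a third. How early the RNA becomes unreliable isn't established. For H. haemolyticus this is a risk to test, and the timing may differ.

**2. How would you test it?**

Compare your seed with one containing 2 μg/ml heme, the level that preserves viability and gives consistent transcripts in sensitive H. influenzae. Use three independent cultures of each, and adapt the H. influenzae procedure:

- Grow the seeds for two hours at 37°C in brain heart infusion with 10 μg/ml β-NAD and the chosen heme level.
- Wash once in phosphate-buffered saline with 0.1% gelatin.
- Inoculate about 2 × 10⁷ CFU/ml into the same broth with β-NAD and 150 μM deferoxamine, without added heme. Include an iron- and heme-replete control.
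- Count every 30 minutes until at least 40 minutes past the last harvest, which here means through 150 minutes.
- At both harvests, measure RNA yield, recovery of a spiked-in RNA, and a known iron-regulated transcript normalized to a stable reference such as gyrA.

**3. How should the results decide your protocol?**

If counts fall even modestly, examine the earlier RNA before trusting or discarding it. If spike-in recovery varies, fix the extraction or increase the input first. Keep 0.1 μg/ml if it gives consistent RNA and clear regulation, even with a later dip, because extra heme may soften starvation. Otherwise, move to 2 μg/ml. If that also fails despite good spike-in recovery, try more seed heme or shorter starvation.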